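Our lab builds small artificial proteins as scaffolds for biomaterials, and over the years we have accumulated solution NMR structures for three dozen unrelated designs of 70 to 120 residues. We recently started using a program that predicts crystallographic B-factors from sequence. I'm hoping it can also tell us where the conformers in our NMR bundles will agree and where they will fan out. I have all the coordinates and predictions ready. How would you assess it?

I would ask whether it tells you more than PSIPRED does. Connecting loops usually fan out most, so any loop detector looks successful, even with disordered residues accounted for. A B-factor predictor may offer nothing beyond that.

1. Overlay each bundle in moving ten-residue segments and average every residue's RMSD across its segments.

2. Make a control profile from PSIPRED, giving coil three points, strand two and helix one. Don't use your design blueprints, which the program never sees.

3. Calculate Spearman correlations with RMSD for program and control, design by design, assigning tied values their mean rank.

4. Base your verdict on a Wilcoxon signed-rank test of the program-minus-control differences, quoting their median. With three dozen designs, a small gain could go undetected.

5. Score CABSflex likewise, starting from a single NMR model, as a realistic high mark. About 0.7 is excellent for small proteins, though evidence for artificial ones is thin and this run is your check.

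A win supports using the program to order residues by local spread. For actual motional amplitudes and rates, measure relaxation.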